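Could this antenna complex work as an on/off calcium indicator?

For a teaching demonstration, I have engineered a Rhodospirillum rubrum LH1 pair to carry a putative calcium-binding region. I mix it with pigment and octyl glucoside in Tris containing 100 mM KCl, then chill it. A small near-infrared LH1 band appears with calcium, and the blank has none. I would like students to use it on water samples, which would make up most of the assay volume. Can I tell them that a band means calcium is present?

The 100 mM KCl stands out, because it may be what keeps your blank empty. Fragile engineered LH1 can stop assembling detectably without calcium at around 0.06 M ionic strength. Water samples would dilute that salt and might produce a band with no calcium present.

Test the blank near 0.02 M first. Ionic strength is half the sum of each ion's molarity times its charge squared. Using just 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL gives about 0.015 M. Don't titrate it or substitute phosphate, which adds ionic strength and precipitates calcium.

Mix your pair with pigment and step the detergent from 0.9% to about 0.64%, watching B820. Chill portions to 4 °C with nothing added, with 5 mM CaCl₂, and with 15 mM NaCl as its ionic match. Compare LH1 against free pigment. Wild type cannot stand in here, since it may tolerate salt well.

A calcium-free band rules out your simple interpretation. The effect isn't established for your species, so also run a KCl series.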